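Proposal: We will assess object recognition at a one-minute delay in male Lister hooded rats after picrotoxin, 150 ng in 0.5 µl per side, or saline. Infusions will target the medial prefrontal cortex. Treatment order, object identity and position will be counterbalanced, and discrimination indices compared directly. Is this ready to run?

Review: An inherent liking for one object is the usual objection, and counterbalancing answers it.

I paused instead at the use of a potential convulsant in a test of spontaneous exploration. If the infused tissue tips into seizure activity, disturbed behaviour may be scored as poor memory. In the ventral hippocampus, this dose and even 100 ng can cause shakes in most rats and reduce sampling, without any stressor. Laboratories' findings vary, so check that in your own rats should you ever move there.

The problem depends on a susceptible site, however, and your target is medial prefrontal cortex, where such infusions produce neither visible seizure signs nor impaired recognition in this strain. I see no reason to lower the dose or add a seizure study. Proceed with routine observation, confirm placements as usual, and compare the indices as proposed.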